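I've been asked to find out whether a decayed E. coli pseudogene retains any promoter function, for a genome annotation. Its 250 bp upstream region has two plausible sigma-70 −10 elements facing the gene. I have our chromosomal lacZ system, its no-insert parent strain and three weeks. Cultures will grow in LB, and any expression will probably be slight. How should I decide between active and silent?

With so small a signal, everything rests on what I call zero, and the handy candidate is a different construct with its own output. If a blank does some of what the sample does, subtraction throws that much away. L-glucose, used as an inert osmotic control in worms, can itself mimic ordinary glucose and so conceal a real sugar response.

My equivalent is the parent strain. A no-insert reporter can give roughly 5 Miller units while a fragment without working promoters gives roughly 2, perhaps through altered read-through or transcript stability. I could annotate a live promoter as dead, with excellent error bars. Those numbers needn't hold for my fragment, so I must measure its own background.

I'll change the −11 adenine to thymine in each element, singly and together, without altering length or junctions. Only the double mutant counts as the baseline, since silencing one promoter may release its neighbour. I'll assay all the strains side by side and call the region active if the double mutant reproducibly reads below the intact fusion. If the mutants aren't ready, a parent-level reading goes down as unresolved.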